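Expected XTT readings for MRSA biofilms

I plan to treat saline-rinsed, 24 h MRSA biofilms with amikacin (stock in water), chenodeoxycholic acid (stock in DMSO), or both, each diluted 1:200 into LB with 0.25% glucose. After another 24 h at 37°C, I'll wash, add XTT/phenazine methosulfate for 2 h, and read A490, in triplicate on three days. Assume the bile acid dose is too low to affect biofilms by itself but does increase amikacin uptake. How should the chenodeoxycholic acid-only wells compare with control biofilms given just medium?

The chenodeoxycholic acid-only wells should read about the same as the medium-only controls, near 100% of control A490 after blank subtraction, within ordinary well-to-well and day-to-day scatter.

XTT reduction reflects the metabolic activity of the cells still attached after washing. At a dose that does not affect the biofilm by itself, the bile acid leaves that activity unchanged, and increasing amikacin uptake has no consequence when there is no amikacin to take up.

These wells also receive DMSO, which the controls lack, so it is worth checking the amount. A 1:200 dilution gives 0.5% by volume. Killing or appreciably inhibiting S. aureus generally takes several percent or more, and an established 24 h biofilm is unlikely to be noticeably killed or detached at 0.5%. The solvent therefore does not change the prediction.

The bile acid's effect should appear in the combination wells, which should read lower than amikacin alone, provided the amikacin dose leaves room for further killing.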